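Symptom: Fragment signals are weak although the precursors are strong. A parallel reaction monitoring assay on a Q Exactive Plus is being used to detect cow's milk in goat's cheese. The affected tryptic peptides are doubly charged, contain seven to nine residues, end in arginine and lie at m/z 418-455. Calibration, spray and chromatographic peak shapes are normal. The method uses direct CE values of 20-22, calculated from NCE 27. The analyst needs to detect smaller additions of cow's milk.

Likely cause: The collision energy is about twice what these peptides need. On this instrument, they generally perform best at a direct CE of 10-12. A mobile proton probably makes cleavage easy, leaving surplus energy to destroy useful fragments. Trimming the calculated value by a few units will still overshoot.

Remedy:

1. Inject standards at direct CE 10, the minimum allowed. Raise the setting by 2 in each further injection until the response is clearly lower.
2. Graph the areas of about ten of the strongest fragments, separately and as a total. A curve that falls from its first point does not indicate a fault. Log its maximum as being at the instrument limit.
3. Examine the fragments in cheese digest, since the largest may suffer interference. Pick a clean quantifier and set CE from that ion's curve, retaining enough qualifier signal for ion ratios.
4. Confirm the choice against NCE 27 in triplicate.

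This starting range rests on few peptides and one instrument, and exceptions occur, so check every target individually.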